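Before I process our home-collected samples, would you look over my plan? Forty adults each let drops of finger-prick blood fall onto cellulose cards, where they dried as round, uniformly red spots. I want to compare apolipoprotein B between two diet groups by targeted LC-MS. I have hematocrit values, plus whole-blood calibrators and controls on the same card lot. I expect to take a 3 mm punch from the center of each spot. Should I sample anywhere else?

Your central punches are appropriate. A different cutting scheme is needed when blood travels along a glass-fiber strip and separates into cell and plasma zones. On those devices, plasma bordering the red cells gives markedly more protein per area, so analysts leave out that band and extract a long piece beyond it.

You have uniformly red spots on cellulose, meaning that cells and plasma dried together. There is no separate plasma zone, and distances measured from a red-cell front have no meaning on your cards.

Proceed with ordinary dried blood spot practice. Choose spots that soaked through the paper, and reject any that are smeared, layered or too small. Take the same central punch from samples, calibrators and controls. Extract and digest them alike, with your internal standard, and distribute both diet groups across batches. Use replicate spots to check precision.

Calculate concentrations from the whole-blood calibration curve and compare the groups as planned. Check your hematocrit values for a group imbalance, because hematocrit affects both spreading and the share of plasma in a punch.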